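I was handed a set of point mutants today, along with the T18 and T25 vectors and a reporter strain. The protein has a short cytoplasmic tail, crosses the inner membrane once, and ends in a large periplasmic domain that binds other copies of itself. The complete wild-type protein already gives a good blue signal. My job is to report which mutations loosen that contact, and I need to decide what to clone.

My first impulse is to mutate the existing plasmids, since their topology is right. But full-length fusions could stay blue for every mutant and hide the defects I am looking for. Perhaps anchoring concentrates them, or perhaps host partners bridge them. Either way, my main construct should be the periplasmic domain alone, deliberately kept in the cytoplasm.

That will not work if the transmembrane helix drives association or folding needs periplasmic disulfides or cofactors, so I will check those points first.

I will cut at the helix's periplasmic edge and keep everything after it, since the nearest helices may form the interface. T18 and T25 go on the N-terminus, with no signal peptide. Each mutation goes into both fusions.

Wild type must be strongly positive against empty vectors. If it gives nothing, I will switch to full-length crosslinking. Otherwise, I will spot the mutants beside it on 40 µg/mL X-gal and 100 µM IPTG and grow them overnight at 30°C. I will also make full-length versions for comparison and for testing membrane partners, but their blueness cannot clear a mutant that fails as a domain. Every negative needs an immunoblot, because degraded protein also gives white spots.

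This approach rests on qualitative work with one protein, so I want my own confirmation for some affected and unaffected mutants. In a cysteine-free, full-length background, I will place one interface cysteine within about 8 Å of its counterpart, with a distant site as a separate negative control. After checking that the phenotypes are preserved, I will treat cells with 200 µM bismaleimidoethane for 15 minutes on ice, quench, and compare dimer bands with wild type. A fainter band could mean separation or a changed conformation.

Function needs its own assay, since weaker pairing can accompany either activation or inactivation.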